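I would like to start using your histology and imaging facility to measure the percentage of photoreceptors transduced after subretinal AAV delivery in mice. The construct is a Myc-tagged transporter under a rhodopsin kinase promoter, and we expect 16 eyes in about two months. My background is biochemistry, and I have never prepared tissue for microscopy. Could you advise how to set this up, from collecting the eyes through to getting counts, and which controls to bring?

We'd suggest cryosections stained for Myc, piloted now on two or three spare eyes, ideally injected ones.

- Mark the dorsal cornea, enucleate, puncture the cornea and fix in 4% paraformaldehyde for one hour. Bring the eyes in cold PBS.
- Remove the cornea and lens, sink in 30% sucrose, freeze in OCT and cut at 12 µm.
- Stain with rabbit anti-Myc and DAPI, then image five or six spaced sections by confocal.
- Count positive cells among outer nuclear layer nuclei, blinded, reporting per eye both the percentage within the bleb and the retinal area covered.
- Bring vehicle-injected eyes, uninjected eyes and transfected cells as a positive control.

If the transporter localises to outer segments, you can't assign it to nuclei, so count by RNAscope for the transgene's mRNA instead. Do the same if staining in injected eyes is too faint to separate positive from negative cells, even if the transfected cells stain well. The pilot will tell us.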